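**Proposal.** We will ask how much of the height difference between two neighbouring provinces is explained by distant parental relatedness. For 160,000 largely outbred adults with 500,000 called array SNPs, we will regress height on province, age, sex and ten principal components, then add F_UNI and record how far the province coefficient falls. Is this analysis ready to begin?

**Review.** The design adjusts for something through an inexact measure of it. Noisy covariates receive undersized coefficients, so they remove only part of what they should.

F_UNI includes chance homozygosity at common SNPs, which probably acts as noise because the relevant recessives appear mostly rare. In outbred people especially, you could credit inbreeding with too little of the gap, and blame diet for the remainder.

Please substitute F_ROH, since long homozygous runs also cover untyped rare variants. Use unimputed, unpruned autosomal calls, with minor allele frequency at least 5% and missingness at most 3%. Sum runs over 1.5 Mb and divide by 3,000 Mb. The literature is divided, so confirm the choice in your data: the F_UNI slope should be about var(F_ROH)/var(F_UNI) of the F_ROH slope, and should largely vanish when both are included.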